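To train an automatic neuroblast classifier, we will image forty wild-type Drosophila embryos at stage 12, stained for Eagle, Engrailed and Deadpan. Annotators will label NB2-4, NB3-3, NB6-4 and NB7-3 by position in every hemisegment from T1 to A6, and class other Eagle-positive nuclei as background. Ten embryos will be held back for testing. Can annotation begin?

The draft assumes that a fixed list covers everything marked in every region. Where it doesn't, unlisted cells slip into listed categories. In mouse colon, for instance, the standard marker rule for dendritic cells also admits unusual macrophages, whose behaviour then colours the results.

Your list fits the abdomen, but stage 12 thoracic hemisegments contain five Eagle-positive neuroblasts rather than four. The extra one, provisionally NB3-4, sits at the expected NB3-3 position. Annotators would call it NB3-3 and send the real cell to background. Test embryos would carry the same mistake, so accuracy could look excellent. Revise first.

1. Add Msh to the stain, and create a fifth, thoracic class.
2. Set aside Engrailed-positive NB6-4 and NB7-3, expecting three remaining cells in the thorax and two in the abdomen.
3. Label the anterolateral Msh-positive cell NB2-4, and the medial Msh-positive thoracic cell NB3-4.
4. Label the Msh-negative cell NB3-3, expecting it immediately lateral to NB3-4 in the thorax.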